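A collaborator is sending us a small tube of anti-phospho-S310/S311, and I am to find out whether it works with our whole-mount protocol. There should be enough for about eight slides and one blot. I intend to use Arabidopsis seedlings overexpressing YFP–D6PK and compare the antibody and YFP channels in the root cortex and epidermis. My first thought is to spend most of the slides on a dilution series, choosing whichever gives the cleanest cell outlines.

Chasing outlines would use up the tube for nothing. This antibody does not stain wild-type D6PK at the plasma membrane of untreated roots, however bright the YFP. I need to internalize the protein with brefeldin A to see it stain.

So I will use the collaborator's dilution and make two slides each of four samples. The first is wild type after 30 minutes in 10 µM brefeldin A, where I expect internal signal strongly correlated with YFP. The second is mock-treated wild type, where the correlation should be only moderate. The third is drug-treated d6pk d6pkl1 d6pkl2, which should pick up no cytosolic signal. The last is the SSDD line, which does stain at the membrane, probably because its epitope is permanent. I will count that as evidence of detection only.

The blot will carry wild-type protein with and without λ-phosphatase, plus SSAA and SSDD.

If phosphatase weakens the band and only the treated wild type gains internal staining that matches its tag, I will tell our collaborator that the antibody works here.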